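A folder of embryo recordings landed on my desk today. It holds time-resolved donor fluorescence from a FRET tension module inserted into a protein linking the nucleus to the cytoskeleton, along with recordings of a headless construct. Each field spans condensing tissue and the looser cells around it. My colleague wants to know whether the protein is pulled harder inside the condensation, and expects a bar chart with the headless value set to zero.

That chart assumes that the headless protein behaves like a relaxed sensor. Usually it does read shorter, because an unloaded module gives more FRET. But nesprin-2G and NEMP1 controls can read longer than their sensors in mouse embryos. With little evidence and no proven cause, I have no correction to borrow. I need to test our own zero.

First I need lifetimes I can believe. Fast autofluorescence drags them down, and one nucleus rarely has enough photons for two free lifetimes. I will therefore fit the entire field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the measured instrument response, using Poisson maximum likelihood. One exponential will do if the data cannot support two. Then I will sum each segmented envelope across frames, losing quick fluctuations, and refit with τauto and the response locked. Only τsignal goes into my table. Late background pushes the other way, so I will scan end points and let a single goodness-of-fit rule cut every tail.

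Now I can question the references. Does a donor-only construct read longest? I must request one. It lets me calculate E = 1 − τ(sensor)/τ(donor-only), although zero FRET tells me nothing about zero force.

Does the headless protein localise like the sensor, and is its mean lower? Their spreads could match even if everything works. Does it stay level between condensed and loose tissue? If both constructs shift together, I should suspect an artefact.

Does the sensor actually feel force? I will ask for Rho-kinase inhibitor and vehicle groups, expecting inhibition to shorten its lifetime. I also want micro-aspiration, testing variance alongside the mean because stretch may only broaden the distribution.

My colleague gets that zero if a properly localised, stable control lies below the sensor and relaxation closes some of the gap. A reversed order would establish neither compression nor failure. My main comparison will be the responsive sensor inside versus outside the condensation, counting each embryo once.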